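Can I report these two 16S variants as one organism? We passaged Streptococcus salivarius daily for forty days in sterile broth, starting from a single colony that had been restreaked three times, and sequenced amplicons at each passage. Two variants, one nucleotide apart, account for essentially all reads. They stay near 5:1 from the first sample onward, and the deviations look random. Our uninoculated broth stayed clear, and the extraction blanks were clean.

Yes, and the ordinary ratio check is enough here.

A steady ratio can mislead in a mixed community, where different organisms may track each other because they share a habitat or exchange nutrients. Mixed strains can also make true gene copies drift. In that setting, you would classify the sequences and search whole genomes before deciding.

Your culture, however, descends from one repeatedly purified colony, and both variants were present at the start. There is no second founding organism to keep pace with the first. The natural reading is that your clone has several rRNA operons that differ at one position. Go ahead as follows.

1. For each passage, call the two read counts A and B, and calculate n = A + B and the minor fraction f = B/n.
2. Estimate the overall fraction as p = ΣB/Σn. A ratio of 5:1 corresponds to about 0.17.
3. Calculate each standardized residual as z = (f − p)/√[p(1 − p)/n]. With counting noise alone, about 95% should fall between −2 and 2. PCR can add scatter, which technical replicates will reveal if you have them.
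4. Plot z against passage number and calculate the correlation between consecutive residuals. With forty samples, a value within roughly ±2/√40, or ±0.3, is consistent with no memory. If you see an abrupt shift, check the sample labels and sequencing batches first.
5. Provided the plot confirms the stability you describe, sum A and B at each passage and report one organism. Keep the original counts in your supplementary table.

In your methods, state that the culture was colony-purified and that the two variants were treated as copies within one genome. Their ratio is compatible with five copies of one and one of the other, although you do not need the exact operon count to merge them.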